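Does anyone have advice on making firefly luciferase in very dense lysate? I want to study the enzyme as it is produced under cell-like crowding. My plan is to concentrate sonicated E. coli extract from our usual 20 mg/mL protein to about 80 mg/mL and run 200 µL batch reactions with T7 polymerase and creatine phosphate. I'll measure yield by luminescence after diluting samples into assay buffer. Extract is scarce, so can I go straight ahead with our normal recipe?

**Best answer:** Run a pilot first. Sonicated extract loses yield when concentrated at standard nucleoside triphosphate (NTP) levels. In extract made by lysozyme, osmotic shock and freeze-thaw, the optimal NTP level rises with concentration, and doubling it roughly triples σ70-driven superfolder GFP output at 80 mg/mL with creatine phosphate. A benefit is reasonable to expect in your system, but your extract, polymerase, protein and volume all call for a check.

Cross 20 and 80 mg/mL with 1×, 2× and 3× NTP, where 1× is 1.0 mM each ATP and GTP plus 0.67 mM each CTP and UTP. Add one dense 1× reaction with less magnesium. Use saturating ATP in the luciferase assay so that carryover doesn't distort the comparison.

If extra NTPs help, take the lowest level that gives the best yield and confirm it at 200 µL. If lower magnesium does as well, use that. If neither helps, keep 1× and look for another limitation before committing your stock. Keep dilute reactions at 1× unless your pilot favours more.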